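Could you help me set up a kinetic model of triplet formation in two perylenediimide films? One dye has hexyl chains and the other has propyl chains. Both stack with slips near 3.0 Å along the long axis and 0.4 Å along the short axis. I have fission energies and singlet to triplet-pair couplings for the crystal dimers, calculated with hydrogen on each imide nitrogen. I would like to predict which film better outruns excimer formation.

Recompute the couplings first. At those slips, chain hydrogens probably lie over the neighbouring π core. Deleting them leaves energies almost intact but can shift a coupling either way, up to about twofold, and hence a rate about fourfold.

Inspect the intact dimers and retain the chains through any contacting atoms, keeping at least ethyl in its crystal orientation. Ethyl has had little validation, so check each coupling against the full chain at an affordable level, extending the cap if needed. Then feed your model relative rates V² exp(−ΔE/2kT), using the new couplings V and dynamically correlated fission energies ΔE.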